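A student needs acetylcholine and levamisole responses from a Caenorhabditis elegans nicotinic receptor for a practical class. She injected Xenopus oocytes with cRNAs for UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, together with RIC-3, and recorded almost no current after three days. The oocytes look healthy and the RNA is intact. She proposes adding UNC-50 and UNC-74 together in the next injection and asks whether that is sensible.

Start from what produces the signal. Whole-cell current is I = N × P × i, where N counts functional surface receptors, P is their open probability and i is the single-channel current. Assembly and trafficking helpers act chiefly on N.

When untested helpers are pooled to rescue a silent homomer, an incomplete, overexpressed set may disrupt assembly, or the extra RNA may compete for translation. N can then fall even though individual members would raise it. That is why such candidates are added to RIC-3 singly.

Her five subunits, however, form the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are an established set. Robust expression needs all three. With two missing, N should be small, and supplying only one would still leave a requirement unmet. Splitting the set would spend oocytes on conditions already expected to perform poorly.

She should proceed as proposed. She can inject the five subunits with all three helpers, incubate for about three days, and check responses to 100 µM acetylcholine before applying levamisole.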